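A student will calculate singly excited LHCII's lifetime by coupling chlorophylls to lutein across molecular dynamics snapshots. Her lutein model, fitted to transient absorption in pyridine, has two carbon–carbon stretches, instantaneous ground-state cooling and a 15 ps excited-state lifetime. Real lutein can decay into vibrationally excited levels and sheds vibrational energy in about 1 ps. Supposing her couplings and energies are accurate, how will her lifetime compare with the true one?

Reduced vibrational models of this kind are built for isolated carotenoids in solution. Using one as an energy sink assumes that the carotenoid empties quickly compared with its refilling, and that discarded vibrational energy does not feed back.

Instantaneous cooling omits the hot ground state of real lutein. That could matter if another excitation arrived before cooling finished, but a singly excited complex has none to deliver. Once lutein reaches its electronic ground state, the excitation is already lost, and regeneration from vibrational heat is negligible. Roughly 1 ps of cooling affects transient spectra but hardly affects an excitation lifetime of hundreds of picoseconds to nanoseconds.

The 15 ps lifetime comes from pyridine and could differ in the protein. However, lutein's lowest excited-state lifetime is only modestly sensitive to its surroundings, and weak chlorophyll-to-lutein transfer should be the main bottleneck. A shift of a few picoseconds would alter back-transfer only modestly. The two stretches also capture the main vibrational progression that governs spectral overlap.

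With accurate couplings and energies, her calculated lifetime should be close to the true one, with no appreciable bias from instantaneous cooling.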